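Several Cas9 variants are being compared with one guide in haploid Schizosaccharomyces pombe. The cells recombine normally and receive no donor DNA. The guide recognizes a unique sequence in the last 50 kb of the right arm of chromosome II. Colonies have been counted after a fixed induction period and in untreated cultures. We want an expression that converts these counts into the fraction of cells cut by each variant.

First establish whether a cut cell dies, because the conversion depends on it. Let c be the fraction cut and r the probability that a cut cell still forms a colony. Survival, measured as induced/uninduced counts normalized to a no-site control, is

S = (1 − c) + cr = 1 − c(1 − r).

The familiar c = 1 − S requires r near zero. Beyond the last essential gene, however, the tip can be lost while degradation runs roughly 20 kb inward to a repeat, which recombines to acquire a new end. Then r can approach one, making S approximately one for every c.

Few sites have known r, so measure early cutting by quantitative PCR across the target, normalized to an uncut locus. Efficient cutting with normal plating implies high r.

There are two solutions. Moving the target between essential genes, away from flanking direct repeats, makes r small. Alternatively, insert a distal marker, induce without selection, recover without induction, and replica-plate. With high r and low background,

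c ≈ induced marker-loss fraction − uninduced marker-loss fraction.

Confirm loss by PCR to exclude silencing, and validate this estimate against direct cutting measurements.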